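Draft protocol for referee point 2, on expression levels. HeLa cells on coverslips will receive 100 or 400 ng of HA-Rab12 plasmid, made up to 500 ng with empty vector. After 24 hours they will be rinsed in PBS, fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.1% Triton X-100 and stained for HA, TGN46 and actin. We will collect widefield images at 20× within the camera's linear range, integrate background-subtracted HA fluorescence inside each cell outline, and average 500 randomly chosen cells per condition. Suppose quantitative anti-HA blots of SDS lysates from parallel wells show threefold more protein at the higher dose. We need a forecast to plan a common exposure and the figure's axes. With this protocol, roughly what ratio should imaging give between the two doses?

The blot reports average HA-Rab12 across the population, so I need to know whether imaging averages the same thing. A higher dose may transfect more cells as well as raising expression in each, which would compress the ratio if I scored only visibly positive cells. But these 500 are chosen at random, with actin providing outlines independently of HA, so both methods include the untransfected cells. Total DNA is also matched.

Could staining lose a pool that the SDS lysate retains? Overexpressed Rab12 might outrun prenylation or membrane delivery, leaving proportionally more in the cytosol at 400 ng. Permeabilizing before fixation would wash that out and flatten the difference. Here, though, intact cells get only a PBS rinse before 15 minutes in 4% paraformaldehyde, which should retain most of a soluble protein of this size before Triton arrives. Any loss of a similar fraction at both doses cancels.

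Redistribution would also matter if I measured only the TGN46 region or one confocal plane. Widefield imaging at 20× collects light through essentially the whole thickness of a spread HeLa cell, and integrating over its outline counts diffuse and Golgi-associated protein alike.

That leaves the linearity of detection. The camera is in range and background is subtracted. Antibody could become limiting in the brightest cells, but nothing here suggests that, and an exposed HA tag should stain roughly in proportion to its abundance. Residual nonspecific staining would pull the ratio down a little, although it is usually small beside plasmid-driven expression. Expression will vary widely between cells, but assuming a coefficient of variation of 1.5, 500 cells per condition gives a sampling error of about 10% on the ratio.

I find no good reason for the methods to disagree, so I am fairly confident that imaging will give about threefold more signal at 400 ng than at 100 ng. I would plan an axis of 0 to 4 for means normalized to the low dose, and set the common exposure on the brightest cells of the 400 ng sample.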